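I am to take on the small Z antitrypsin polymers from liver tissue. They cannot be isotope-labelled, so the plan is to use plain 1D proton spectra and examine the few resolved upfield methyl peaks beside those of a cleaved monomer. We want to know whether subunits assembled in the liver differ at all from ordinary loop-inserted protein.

With so few peaks, one displaced valine could decide my conclusion. Glu-C would be economical, but its P5–P4 cut itself moves methyl signals near the foot of sheet A, and I might blame that on assembly in the liver. Chymotrypsin cuts at P1–P1′, and its product agrees better with small liver polymers in the peaks that 1D resolves. I also need the right variant and glycosylation. I'll request enough plasma Z protein to cover losses as covalent complex, cleave it with chymotrypsin, purify it and run both samples in one buffer at 328 K.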